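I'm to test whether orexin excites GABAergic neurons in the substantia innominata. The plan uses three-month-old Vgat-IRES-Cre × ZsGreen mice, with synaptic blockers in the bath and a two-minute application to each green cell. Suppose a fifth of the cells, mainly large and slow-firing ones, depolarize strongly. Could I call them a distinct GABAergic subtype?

My only evidence of their identity would be a mark that could have been acquired at any age. A permanent switch keeps no date: a cell that used the driver gene briefly during development looks just like one using it today.

Here Vgat-driven Cre throws the switch, and this cross can label most basal forebrain cholinergic neurons, probably because of such earlier expression. My large, slow responders might therefore be ordinary cholinergic cells, and I'd be announcing a subtype created by my labeling. I couldn't have guessed that from the principle alone, since ChAT-Cre crosses here are usually about as specific as adult virus. Results also differ among labs, so I need to look at our own tissue.

I'll inject about 30 nl of AAV-hSyn-DIO-mCherry into eight-week-old Vgat-IRES-Cre mice and record four weeks later, away from the track. That should label only a few percent of cholinergic cells. Beforehand, I'll check Vgat by in situ hybridization, stain for ChAT, and make sure injected Cre-negative littermates are essentially blank. I'll also fill recorded cells with biocytin, and consider a subtype only if the responders prove ChAT-negative.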